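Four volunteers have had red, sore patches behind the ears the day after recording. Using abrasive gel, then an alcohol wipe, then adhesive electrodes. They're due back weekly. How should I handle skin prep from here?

Drop the alcohol wipe and abrade much more lightly. The likeliest cause is irritation from putting alcohol on freshly abraded skin and then sealing it under adhesive. With four people affected, technique is a better bet than allergy.

Clean with mild soap and water, dry, and use a little gel on a cotton bud for two or three gentle strokes, only where the electrode will make contact. Wipe it off with damp gauze and dry again. Impedances below 5 kilohms and within about 2 of each other are enough for most recordings, and a slightly higher reading is fine if the trace is quiet. Wait five minutes before prepping again, as impedance often falls by itself. Afterwards, peel electrodes back slowly with warm water while supporting the skin, wash off any residue and apply a little petroleum jelly.

Don't prep skin that is still red, tender or broken. Postpone those four if they haven't healed, or use the earlobes, noting the change because it can affect amplitudes. If comparisons across weeks matter, use the same site for all remaining visits.

The shape of the patch helps identify the cause. Soreness where you rubbed suggests abrasion, while an outline matching the adhesive suggests removal damage or a reaction to the glue. Itching, tiny blisters or a rash that worsens over two or three days suggests allergy, so stop using the suspected product. For adhesive trouble, switch to cup electrodes with paste and silicone tape. If gentle prep still irritates, skip abrasion and accept higher impedances, or use active electrodes. Check too whether a new product, batch or operator coincided with the problem.

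Ask about skin conditions and adhesive reactions before each session, photograph any patches, and log these four cases under your ethics procedure. Anyone with blistering or a patch lasting beyond a week should see a clinician, and spreading redness, warmth, pus or fever needs attention the same day.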